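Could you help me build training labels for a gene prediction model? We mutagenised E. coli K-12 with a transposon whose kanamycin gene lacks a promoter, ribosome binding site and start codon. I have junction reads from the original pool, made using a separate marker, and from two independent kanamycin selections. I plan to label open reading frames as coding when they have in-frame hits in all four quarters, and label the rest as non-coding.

That rule could mislabel many real genes, because in-frame fusions can fail even under mild selection, leaving mostly terminal hits in non-essential genes too. Some labs see broad coverage instead, for untested reasons, so check yours first. Bin known genes by relative position, using narrow end bins and separating essential from non-essential genes. In each bin, divide in-frame sites found in both selections by input in-frame sites. Drop the four-quarters requirement, accept reproducible terminal hits as evidence of translation, and leave frames without hits unlabelled.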